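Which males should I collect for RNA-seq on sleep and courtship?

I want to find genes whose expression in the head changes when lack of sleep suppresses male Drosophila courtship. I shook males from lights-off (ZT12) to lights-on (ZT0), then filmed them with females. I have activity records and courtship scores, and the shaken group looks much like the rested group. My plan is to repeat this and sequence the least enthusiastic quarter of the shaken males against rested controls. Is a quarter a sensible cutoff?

Best answer: Change the treatment before choosing any cutoff. A single ZT12-ZT0 night leaves morning courtship roughly intact, so your bottom quarter may just be naturally poor courters. You could pay to sequence ordinary individual variation.

The biggest gain will come from extending the window to 16 hours, either ZT8-ZT0 or ZT12-ZT4, which impairs courtship severely. Moving your 12 hours to ZT16-ZT4 also lowers it. Before freezing any heads, do the following.

1. Shake from ZT12 to ZT4 for a total of about 15 seconds in each minute. Keep undisturbed males alongside.
2. Add a group shaken from ZT20 to ZT4 for 30 seconds per minute. Both treatments deliver four hours of actual shaking and finish together. Shaking controls the previous day would give them a night to recover from the mechanical stress.
3. About 30 minutes after stopping, run 10-minute courtship assays on roughly 24 males per group. Much stronger courtship after the short window implicates prolonged sleep loss.
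4. In parallel flies, measure lost sleep and rebound against the same hours before treatment. Expect rebound after the long window and little or none after the short one. Lost sleep alone does not establish high sleep need.
5. Check walking. The 16-hour males may be slow, but they should still move.

Once this works, collect heads from all three treatments at the same clock time. Prioritize genes that distinguish the 16-hour group from both others, since a comparison with rested flies alone also picks up responses to being shaken.

The evidence for these schedules is narrow, covering one wild-type strain in small chambers with decapitated virgin females. To check your conditions, cross 12 and 16 hours with ZT0 and ZT4 endings, including rested controls at each time.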